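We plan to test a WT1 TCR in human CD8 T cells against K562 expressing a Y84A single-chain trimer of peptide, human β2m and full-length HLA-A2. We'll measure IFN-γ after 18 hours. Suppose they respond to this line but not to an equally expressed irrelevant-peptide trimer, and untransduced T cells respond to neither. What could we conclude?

With a borrowed design, I ask whether it has been moved into a molecule unlike the one it was established in, because function may not follow. Y84A trimers built from the HLA-A2/H-2Kb chimera and mouse β2m, for example, can leave good T cells wholly unresponsive, for unknown reasons.

That concern arises from a mixed-species construct, however. Your heavy chain and β2m are entirely human, which is a conventional setting for Y84A.

You could conclude that the TCR confers peptide-dependent recognition of this complex. As with any trimer, that wouldn't establish natural processing of the epitope. Keep the construct, and run the comparison as planned.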